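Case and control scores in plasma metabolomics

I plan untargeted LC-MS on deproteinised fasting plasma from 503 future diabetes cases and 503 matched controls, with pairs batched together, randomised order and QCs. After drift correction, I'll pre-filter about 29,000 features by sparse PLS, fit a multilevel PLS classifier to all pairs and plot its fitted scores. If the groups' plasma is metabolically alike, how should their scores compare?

Let's start with what the model sees: 503 within-pair differences for each of 29,000 features. With no biological difference, each feature's mean difference scatters around zero with a standard error of about 0.045 standard deviations. By chance, roughly 80 features will land more than three standard errors out, and sparse PLS will pick exactly those.

Is that enough to matter with so many participants? If we combine 100 such features, roughly independent and each shifted by about 0.14 standard deviations, we get a shift of around 1.4. That puts roughly nine pairs in ten in the correct order. Correlation among features reduces this, but is unlikely to remove it. Randomisation and drift correction cannot help, because we are using the same labels to select, fit and display.

So we should expect the fitted case and control scores to separate clearly, mirrored about zero by the pair centring, even if the plasma is alike. To judge a real difference, we hold out whole pairs, repeat filtering and tuning inside each training fold, and plot the held-out scores. We then rerun the entire pipeline with labels randomly swapped within pairs. For alike groups, held-out scores should overlap, with about half the pairs correctly ordered.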